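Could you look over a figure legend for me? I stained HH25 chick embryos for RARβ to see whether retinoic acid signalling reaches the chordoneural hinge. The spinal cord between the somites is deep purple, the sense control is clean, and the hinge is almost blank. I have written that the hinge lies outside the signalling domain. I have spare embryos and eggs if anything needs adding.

Hold that sentence, because RARβ stains weakly in the late chick tailbud even where retinoic acid is active. Your purple spinal cord proves only that the probe works. Stain the spares for Crabp2, which has DR1/DR2 response elements instead of DR5, and score the neural and notochord parts of the hinge separately in sections. Expect signal in the neural part. The supporting evidence is qualitative, so check it yourself: culture HH22 tailbuds for 24 hours with 5 µM RAR and RXR antagonists or vehicle, develop them together, and trust the staining that blockade reduces.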